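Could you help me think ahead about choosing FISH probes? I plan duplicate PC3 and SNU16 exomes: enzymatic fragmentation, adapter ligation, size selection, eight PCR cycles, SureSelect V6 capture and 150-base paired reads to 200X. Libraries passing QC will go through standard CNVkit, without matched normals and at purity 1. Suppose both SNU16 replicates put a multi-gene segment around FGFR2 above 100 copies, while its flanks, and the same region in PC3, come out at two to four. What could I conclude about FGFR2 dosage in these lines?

The obvious reading is that SNU16 carries a high-level focal amplification of FGFR2 and PC3 does not.

Could uneven capture or PCR have manufactured that depth? Exomes sample the genome patchily, and without normals some bait-specific bias will survive CNVkit's corrections. But those distortions are typically around twofold or less at individual targets and tend to average out across a segment. A call above 100 copies against flanks of two to four needs at least a 25-fold excess, sustained over several genes. Eight PCR cycles will not plausibly produce that, and unusually efficient baits would have raised the same region in PC3. Agreement between replicates also makes a library accident very unlikely. Sparse coverage blurs the boundaries, and depth is scaled to an assumed ploidy, so treat the exact count as approximate.

For FISH, choose a probe covering FGFR2 within the amplified segment and pair it with a chromosome 10 centromere probe in another colour. Expect a few discrete FGFR2 spots per PC3 nucleus and a large excess over the centromere signal in SNU16, often too many to count. Metaphase spreads will show whether those copies sit on extrachromosomal elements or within chromosomes.

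The straightforward reading holds. SNU16 has FGFR2 amplified to roughly a hundred copies or more per cell on average, while PC3 is near its baseline, making them suitable positive and negative controls for your probe.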